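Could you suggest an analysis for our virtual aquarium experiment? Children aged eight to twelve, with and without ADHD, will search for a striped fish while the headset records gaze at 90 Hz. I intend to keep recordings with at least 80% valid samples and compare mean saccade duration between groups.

Your cutoff can pass everyone while leaving the groups unequally tracked. Even with typical losses around 1%, accounting for that imbalance can make a significant duration difference inconclusive.

Calculate each child's percentage of invalid samples and compare groups. If it differs, fit duration on group, then add that percentage as a continuous covariate, even if ADHD causes the loss. Publish both estimates and intervals, since the adjusted one isn't known to be more accurate. If they barely change, say the difference survives adjustment for overall loss. If it shrinks substantially or becomes inconclusive, describe it as entangled with tracking quality, without declaring an artifact.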